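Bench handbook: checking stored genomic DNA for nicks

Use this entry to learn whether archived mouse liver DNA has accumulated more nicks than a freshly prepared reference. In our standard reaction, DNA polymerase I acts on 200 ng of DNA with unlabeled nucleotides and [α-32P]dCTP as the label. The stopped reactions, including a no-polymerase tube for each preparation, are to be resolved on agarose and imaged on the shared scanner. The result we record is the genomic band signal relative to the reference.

Load these reactions directly. Nick labeling calls for a P30 spin column when a fluorescent dUTP stock brings dye impurities that migrate with genomic DNA, as happens with CF680R-dUTP and some lots of Atto680-dUTP. Here the label is phosphorus-32. No dye-dUTP enters the tube, and a phosphor screen records radiation, so that source of false signal is absent.

1. Work behind appropriate shielding under the local isotope rules. The running buffer and gel will both need handling as radioactive material.

2. Add loading buffer and load equal DNA masses, with archived samples, reference, and controls on one gel. Sharing a gel and a labeling mix keeps exposure and isotope decay the same for all lanes.

3. Run until the free nucleotide is well ahead of the genomic DNA, then trim off that end of the gel. Its intense signal could otherwise spill into the area being measured.

4. Stain the gel and measure band DNA against mass standards, so that loading differences are not mistaken for damage.

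5. Dry the gel, expose a phosphor screen, and scan it. Shorten the exposure if any band saturates, because saturation hides differences.

6. Calculate (sample intensity − no-polymerase intensity) / micrograms of DNA in the band. The subtraction removes ordinary lane background, and the division puts all samples on the same basis.

7. Divide each archived value by the reference value. Use replicate reactions to judge whether a difference exceeds pipetting variation.

8. When establishing the assay or changing its conditions, label mixtures of nicked and reference DNA at 200 ng total. Signal should rise linearly with the nicked fraction, which shows that the reaction is within its working range.

9. Enter the result as relative labeling. The enzyme adds multiple nucleotides from each nick, so absolute numbers need a DNA standard whose nick density is known.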